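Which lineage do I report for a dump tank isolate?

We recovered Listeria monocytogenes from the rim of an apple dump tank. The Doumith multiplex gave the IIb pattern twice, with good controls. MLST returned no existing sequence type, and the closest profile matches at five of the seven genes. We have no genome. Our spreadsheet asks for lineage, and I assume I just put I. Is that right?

Best answer: For now, put "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." IIb usually indicates lineage I, but lineage III can be frequent in apple facilities and sometimes has ORF2819, giving identical bands every time.

With two mismatched loci, your isolate needs a tree. Concatenate its seven MLST sequences and align them with representatives of all four lineages, then use neighbor joining. Report whichever lineage it clearly falls within, whatever the bands suggested. If the branch is poorly supported or individual genes disagree, get the genome sequenced.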